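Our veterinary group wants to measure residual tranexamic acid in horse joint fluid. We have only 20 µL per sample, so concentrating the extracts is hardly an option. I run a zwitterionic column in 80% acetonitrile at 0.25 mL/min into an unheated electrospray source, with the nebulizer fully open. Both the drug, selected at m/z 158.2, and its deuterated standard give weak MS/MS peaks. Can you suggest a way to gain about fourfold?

Look at m/z 199.3, the acetonitrile adduct. On your source, generous nebulizing gas and brisk LC flow can boost overall signal while emptying the 158.2 channel into it. Collect full scans through the column, stepping both flows down and noting each ion's intensity. If the adduct dominates even with maximum drying, stop trying to decluster it. Measure 199.3 → 95.1 against the deuterated standard's adduct, keeping the settings constant. Fourfold is plausible, but unproven in joint fluid, so test accuracy and precision with replicate spikes at your target concentration.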